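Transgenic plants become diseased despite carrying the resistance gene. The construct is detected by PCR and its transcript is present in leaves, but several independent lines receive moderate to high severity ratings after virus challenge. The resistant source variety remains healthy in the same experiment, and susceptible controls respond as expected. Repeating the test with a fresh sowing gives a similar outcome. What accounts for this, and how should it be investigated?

The likeliest explanations are that the gene gives partial resistance which the rating conceals, or that it cannot protect on its own. A combined severity rating cannot separate these, because one persistent symptom can dominate it. So first measure virus by qPCR or ELISA in matched young leaves at about two and four weeks. Use ten or more plants per line, with null siblings, the source variety and mock-inoculated transgenics. Score yellowing, distortion, stunting and necrosis separately and blind on several dates, comparing each with the nulls.

If independent lines reproducibly show less virus and a reduction in at least one symptom, the gene is working and the remaining symptoms are holding the rating up. Milder symptoms with unchanged virus suggest tolerance. The source variety may have additional resistance loci, which a near-isogenic line would reveal. If mock transgenics also look diseased, suspect a construct effect and try the native promoter. Necrosis only after infection suggests a defence response too slow to contain the virus.

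If virus and symptoms both match the nulls, check the product by western blot, since a transcript does not guarantee functional protein. Sequence the full cDNA and compare splice isoforms and expression with the source. Incorrect splicing or weak expression calls for a genomic clone with its own regulatory regions. Check inheritance too, because recessive resistance usually cannot be transferred while the susceptible allele remains, and requires editing that allele instead.

If all that is sound, knock out or silence the candidate in the source variety. Lost resistance suggests that it needs a partner, whereas retained resistance points to another gene or redundancy.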